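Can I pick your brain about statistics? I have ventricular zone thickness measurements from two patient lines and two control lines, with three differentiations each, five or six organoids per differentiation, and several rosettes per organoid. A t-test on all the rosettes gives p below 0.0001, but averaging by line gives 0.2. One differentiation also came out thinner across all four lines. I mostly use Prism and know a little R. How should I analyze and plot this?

Use a mixed model, with line as the unit for the disease comparison. The rosette t-test treats related measurements as independent, so its p-value is far too small. The 0.2 is closer to the truth, although with two lines per group it cannot rule out a substantial effect.

1. Make one row per rosette, with genotype, line, batch and a unique organoid ID.
2. Keep the thin differentiation unless it failed independent quality criteria. It affected all four lines, so a batch term handles it.
3. In R, load lmerTest and fit `fit <- lmer(log(thickness) ~ genotype + factor(batch) + (1|line) + (1|line:batch) + (1|organoid), data = d)`.
4. Use emmeans with Kenward-Roger degrees of freedom to report the patient-to-control ratio and its 95% confidence interval. Expect about two degrees of freedom, and keep line in the model even if you get a singular fit warning.
5. Draw a SuperPlot with one column per line, small dots for organoid means and large symbols for differentiation means, colored by batch.

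To stay in Prism, average rosettes per organoid and then per differentiation, subtract each batch's mean from the log values, and run a nested t-test with lines as subcolumns. That is a reasonable approximation.

If both patient lines differ from both controls in every batch, report that as consistent but preliminary. More donors or isogenic controls will strengthen it far more than extra rosettes.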